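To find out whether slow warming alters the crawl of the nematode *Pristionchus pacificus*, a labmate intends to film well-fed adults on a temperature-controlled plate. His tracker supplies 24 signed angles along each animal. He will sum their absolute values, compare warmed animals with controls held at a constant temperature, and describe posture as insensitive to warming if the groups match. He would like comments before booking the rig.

Matching sums would leave his question open. In food-deprived adult *C. elegans* crawling forward, a gradual oxygen decline lowers undulation and raises turning while barely shifting total bending.

I recommend measuring both patterns here. He should run principal component analysis on pooled wild-type *Pristionchus* postures and use that one set of components, the eigenworms, for both groups. After centring each angle on its mean over time, he should rebuild each frame from its projections onto the first two eigenworms and add the means back. This is undulation, and whatever remains of the posture is turning. He should sum absolute angles for each mode and for the original, then average all three over the warming period and the matching control period, using forward crawling and one value per animal.

Is this certain to uncover something? No. He can rely on it to measure the two parts of posture separately, but the masking known in hungry *C. elegans* is not established for his species, fed animals or warming. He should book the rig and judge the response on all three amplitudes.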